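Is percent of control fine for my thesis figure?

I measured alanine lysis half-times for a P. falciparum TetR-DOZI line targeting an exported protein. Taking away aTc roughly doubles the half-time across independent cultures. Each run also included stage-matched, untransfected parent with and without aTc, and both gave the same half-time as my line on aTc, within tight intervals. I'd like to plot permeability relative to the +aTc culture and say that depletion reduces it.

Yes, go ahead. That normalisation misleads when the engineered line is already impaired on aTc, because a defect common to both arms drops out of the ratio. Your line on aTc matches its parent, and aTc itself leaves the parent unchanged, so your control represents normal transport.

Take permeability as the reciprocal of the half-time, divide the −aTc value by the +aTc value for each replicate, and plot the estimate with its confidence interval. A doubled half-time means that depletion removes about half the permeability.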